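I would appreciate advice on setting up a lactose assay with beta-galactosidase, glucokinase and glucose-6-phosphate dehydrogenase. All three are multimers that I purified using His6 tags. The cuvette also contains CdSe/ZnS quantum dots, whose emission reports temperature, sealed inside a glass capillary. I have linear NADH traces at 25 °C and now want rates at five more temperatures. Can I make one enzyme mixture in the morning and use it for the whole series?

Yes, go ahead with one mixture. The sequence of additions becomes a concern when tagged, multimeric enzymes contact a ZnS surface and cross-link the particles. There, loading in reaction order about 10 minutes apart can improve flux, probably by changing which proteins lie together. Even that effect varies between labs and needs checking against a premixed control.

Your dots are behind glass. The enzymes cannot reach them, so no particle clusters form, and staggering the additions would only lengthen your day.

Combine enough of the three enzymes for all the runs and keep the stock on ice. For each measurement, bring buffer and an equal aliquot to temperature, using the same equilibration time throughout. Start the reaction with lactose and cofactors that are already at that temperature, and take the slope once the trace becomes linear. Run triplicates and a lactose-free blank. At the end, repeat the 25 °C measurement to confirm that the stock has kept its activity.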